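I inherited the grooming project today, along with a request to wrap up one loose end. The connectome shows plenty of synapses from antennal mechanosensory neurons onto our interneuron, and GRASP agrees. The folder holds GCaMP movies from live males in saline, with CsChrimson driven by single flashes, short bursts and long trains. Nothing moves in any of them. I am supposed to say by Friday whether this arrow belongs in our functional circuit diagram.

The natural first move is to turn up the light, then delete the arrow if that fails. But circuit inhibition could flatten the response even with perfect stimulation. I will instead soak the brain for 15 minutes in 50 µM CGP54626 with 150 µM picrotoxin, also trying 300 µM, and reimage the contacted dendrites with the drugs present. That will release spontaneous firing, so my driverless controls need the same bath. Only light-locked responses that those controls lack will count. I will show both conditions, and if everything stays flat, the arrow gets a question mark.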